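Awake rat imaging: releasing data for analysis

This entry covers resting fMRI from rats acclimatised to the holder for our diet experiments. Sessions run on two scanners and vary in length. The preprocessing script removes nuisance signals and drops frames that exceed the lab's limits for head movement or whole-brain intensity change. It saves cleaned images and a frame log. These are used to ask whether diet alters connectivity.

The usual sign-off is to show that connectivity is unrelated to mean framewise displacement. Its flaw is that the mean describes only accepted frames. A rat that struggled in bursts can have an ordinary mean despite a depleted recording and distorted connectivity.

1. Extract three values per rat from the log: mean displacement in accepted frames, frames dropped, and proportion accepted. The latter two matter most here because they expose losses the mean conceals, including those from intensity changes.
2. Calculate connections among the same 1,000 randomly chosen grey matter voxels in every rat. This samples the brain broadly at manageable cost.
3. Correlate each value with each connection across rats, one scanner at a time. Pooling can introduce scanner differences as confounds.
4. Reassign each value randomly among those rats and repeat many times. This shows how widely chance correlations spread at your sample size.
5. Bin observed and shuffled correlations identically, scale each histogram to sum to one, and add the smaller height in each bin. Require more than 0.95 for all three values, since passing on motion cannot excuse failing on loss.
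6. After any failure, review denoising and plot each rat's connectivity distribution. Expect a peak near zero and a slightly positive mean, since widespread artefact tends to shift it.
7. Reject corrupted images, uncorrectable normalisation and extreme outliers. Extremes lie over three interquartile ranges above the third quartile for motion, or below the first for proportion accepted. Counts would unfairly penalise long sessions.
8. Repeat all checks. If one still fails, consider removing rats singly, lowest proportion first, until all pass. Numerous removals call for different denoising.
9. Finalise before examining diet effects, and report initial and final overlaps, because exclusions tuned to a check flatter it.

The 0.95 target is a convention borrowed from limited human work, so review the histograms yourself. It addresses widespread linear associations and cannot certify individual connections.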